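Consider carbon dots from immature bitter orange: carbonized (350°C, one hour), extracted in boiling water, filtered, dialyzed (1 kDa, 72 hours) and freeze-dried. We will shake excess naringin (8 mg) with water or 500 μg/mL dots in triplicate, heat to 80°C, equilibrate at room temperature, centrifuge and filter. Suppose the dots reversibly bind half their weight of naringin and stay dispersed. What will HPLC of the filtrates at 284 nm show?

As long as excess solid remains at equilibrium, free naringin stays at its saturation concentration, and whatever the dots bind is replaced by further dissolution. The dispersed dots pass through the filter with their load, which is released on dilution into the mobile phase and passage through the column. We therefore measure free plus bound naringin, with the bound portion contributing 0.5 × 500 = 250 μg/mL.

Could the fruit's own flavonoids inflate this? An hour at 350°C should largely destroy these glycosides, and at about 600 Da, survivors would be further depleted by three days of dialysis. Even a generous 1% residue in the dots would add only 5 μg/mL, and hesperidin can be resolved on the column, so carryover is too small to matter.

We will see the naringin peak at the same retention time in both filtrates, with a larger area in the dot samples, corresponding to about 250 μg/mL (0.43 mM) above the saturated water control.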